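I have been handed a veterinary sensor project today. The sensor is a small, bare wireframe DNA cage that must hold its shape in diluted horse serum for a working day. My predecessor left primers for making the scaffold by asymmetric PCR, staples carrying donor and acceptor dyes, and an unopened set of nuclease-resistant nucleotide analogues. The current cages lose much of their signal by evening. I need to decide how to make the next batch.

My first instinct is to raise the α-thio-dNTP share until the PCR falters. But the strand must also fold, and folding gives out first. It suffers around 35% and is poor at 50%, even with a respectable yield. I cannot expect extra staples to repair that.

I will therefore start at 20%, using 40 µM α-thio-dNTP and 160 µM normal dNTP for every base. A share of 15–20% roughly doubles ten-hour survival in diluted mouse serum. The evidence covers only one shape, so I will make 0, 10, 15, 20 and 35% versions for one lot of horse serum.

After purifying and annealing, I will inspect gels and microscope images for more unfolded scaffold than in the unmodified control. Then I will record donor intensity with acceptor (I_DA) and without it (I_D), ending with DNase. With E = 1 − I_DA/I_D, my estimate of integrity near the dyes is (E − E_digested)/(E_initial − E_digested). I will keep whichever version folds cleanly and lasts best, regardless of its PCR yield.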